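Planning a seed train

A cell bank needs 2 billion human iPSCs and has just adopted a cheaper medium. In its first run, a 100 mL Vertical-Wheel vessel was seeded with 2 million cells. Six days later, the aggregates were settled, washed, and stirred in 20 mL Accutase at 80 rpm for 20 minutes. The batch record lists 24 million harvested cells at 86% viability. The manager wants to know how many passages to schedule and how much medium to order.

Projecting twelvefold growth per passage gives three passages, but it confuses cells grown with cells recovered and assumes that the survivors will grow equally well. After a medium change, stirred dissociation can lose roughly one to two thirds of a culture while viability stays above 80%. Cells that lyse or become trapped in released DNA never reach the counter. Measure recovery before scheduling anything.

1. Run an expendable vessel in the new medium beside the established one.
2. Before settling, withdraw 3 mL with all aggregates suspended, typically at 40–60 rpm. Record the remaining volume.
3. Pellet the sample and incubate it in 1 mL Accutase at 37°C for 20 minutes. Flick every five minutes and triturate only at the end. Count in triplicate and divide by three to obtain the culture density.
4. Harvest the vessel. Expect even turbidity, and note strings, leftover aggregates, or unusually clear liquid.
5. Calculate recovery as 100% × (harvested cells/mL × resuspension volume) / (pre-harvest cells/mL × remaining culture volume).
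6. Compare every harvest with a limit set from replicate harvests in the established medium.

If the same enzyme time yields far more cells without stirring, suspect shear. Shorter digestion alone may not help, and stirring until clumps vanish may destroy more cells. Compare slower stirring, gentle dissociation outside the vessel, and several concentrations of Pluronic during culture. Medium-dependent shear sensitivity is a hypothesis and these remedies are untested, so retain the established medium until one works. The evidence is narrow, and another line, prior adaptation, or more feeding may give a different outcome.

Growth can dwindle after poor harvests. Require stable recovery, fold expansion, and morphology through at least three vessel-to-vessel passages with the intended harvest, with log cumulative expansion rising linearly over time. Then take F as viable cells harvested per viable cell seeded, round log(1,000)/log(F) up to obtain the passage number, and order medium for the resulting vessels.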